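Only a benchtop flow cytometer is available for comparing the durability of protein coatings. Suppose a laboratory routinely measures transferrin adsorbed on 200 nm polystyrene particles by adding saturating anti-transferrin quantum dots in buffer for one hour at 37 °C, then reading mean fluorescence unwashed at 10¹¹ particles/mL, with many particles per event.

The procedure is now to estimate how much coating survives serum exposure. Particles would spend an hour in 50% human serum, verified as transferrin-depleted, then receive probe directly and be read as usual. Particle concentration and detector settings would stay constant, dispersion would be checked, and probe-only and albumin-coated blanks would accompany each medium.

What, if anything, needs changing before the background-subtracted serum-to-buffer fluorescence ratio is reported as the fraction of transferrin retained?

I want the ratio to track transferrin on the particles, so a given amount of coating has to produce the same signal in both media. Soluble transferrin would compete for the probe, but the serum is verified as depleted. Aggregation or a concentration difference would change the number of particles per event, and both are covered. The blanks should account for serum autofluorescence and nonspecific sticking.

Those blanks contain no transferrin, though. They tell me where zero lies in each medium, but not how bright an intact coating would be. The probe is saturating in buffer, whereas now it must work in 50% serum, where proteins can adsorb to the quantum dots and hinder binding. If labelling efficiency halved, I would report half the coating lost even if every molecule remained. Serum lipoproteins also scatter light and could change what triggers an event at identical settings.

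Could I wash both samples into buffer before adding probe? That would equalise the labelling and reading conditions. However, tightly adsorbed serum proteins would come along with the particles and could cover transferrin that is still there. A bulky antibody-bearing dot would miss a buried molecule just as it misses a departed one. I would have a fair measure of accessible transferrin, but the claim is about retention.

I therefore need a signal that does not depend on a probe reaching the protein. Attaching a dye covalently to transferrin before coating would provide that on the same cytometer. I couldn't read it unwashed, because released transferrin would still fluoresce in the illuminated volume. Washing may strip some coating itself, so both samples need identical handling. The dye could also alter adsorption or self-quench, which argues for sparse labelling and a comparison with the ordinary coating.

So I would not report the planned ratio as the fraction retained. I would coat with sparsely dye-labelled transferrin, confirming with the existing buffer assay that it coats like the unlabelled protein. After the hour in serum or buffer, I would wash both samples and their blanks into the same buffer, match particle concentrations again, and report the background-subtracted dye ratio as transferrin retained relative to the buffer control.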